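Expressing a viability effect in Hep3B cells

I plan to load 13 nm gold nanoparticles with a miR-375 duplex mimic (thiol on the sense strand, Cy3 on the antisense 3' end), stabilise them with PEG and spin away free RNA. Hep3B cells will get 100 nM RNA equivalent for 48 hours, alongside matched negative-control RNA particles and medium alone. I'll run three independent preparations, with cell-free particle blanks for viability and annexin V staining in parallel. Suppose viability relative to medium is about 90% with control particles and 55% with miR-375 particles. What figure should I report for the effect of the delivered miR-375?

The comparison that isolates miR-375 is the one against the negative-control RNA particles. Those cells receive the same gold, PEG and amount of duplex RNA, so their fall to 90% represents the effect of the formulation without the miR-375 sequence. The 45% fall relative to medium includes that background and describes the whole treatment.

Dividing 55 by 90 gives 0.61, so cells given miR-375 particles retain about 61% of the viability of the matched control, a reduction of about 39%. Subtracting gives 35 percentage points on the medium-only scale, which is also correct if labelled that way, but the ratio expresses the effect relative to the appropriate control.

Gold particles of this size absorb near 520 nm and can contribute to a colorimetric viability reading. To explain this gap, though, they would have to contribute very differently in the two particle groups. Both receive matched particles, and your cell-free blanks let you subtract their direct signal, so optical interference is not a plausible explanation for 55% against 90%.

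Calculate the blank-corrected ratio separately for each of the three preparations, averaging technical wells first. Then give the mean and its spread or confidence interval with n = 3, and show all three treatment groups so that readers can see the modest effect of the carrier. Present annexin V alongside, since it will help show whether the lower viability signal involves apoptosis or mainly reflects slower growth. The viability figure itself is not a percentage of cells killed.

**Report that delivered miR-375 reduced Hep3B viability by about 39% relative to matched control particles, at 100 nM RNA equivalent after 48 hours (55% versus 90% of the medium-only value).**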